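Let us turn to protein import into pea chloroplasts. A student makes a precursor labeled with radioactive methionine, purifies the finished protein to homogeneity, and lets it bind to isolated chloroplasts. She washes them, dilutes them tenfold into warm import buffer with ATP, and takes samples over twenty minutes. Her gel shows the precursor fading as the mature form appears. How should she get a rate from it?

You may remember that dilution sometimes fails to end labeling in living cells. They keep making radioactive protein, which disguises precursor loss, and then we need cycloheximide in the chase. But look at where her radioactivity comes from. She supplied a purified, finished protein, with no free labeled amino acid or charged tRNA to feed further synthesis. Her starting value is therefore sound, and she needs no inhibitor. She divides each precursor band by that value, fits exp(−kt), checks the fit, and reports a half-time of ln(2)/k.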